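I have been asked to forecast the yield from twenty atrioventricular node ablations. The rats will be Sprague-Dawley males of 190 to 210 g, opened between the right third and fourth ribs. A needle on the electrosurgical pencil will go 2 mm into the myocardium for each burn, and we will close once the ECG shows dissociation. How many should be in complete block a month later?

I keep returning to those 2 mm. The electrode will be embedded while it burns, and must then come out of something full of blood. Heated protein sticks to metal, and freeing the metal can take part of the wall along.

So a rat could show perfect dissociation while its heart is bleeding from the exit wound, and a forecast based on the theatre ECG would be far too hopeful. We could lose over half within an hour and have only one or two blocked at a month. That isn't certain, since experience with needles differs between labs.

I'd rather change the electrode, because the node can be destroyed without entering the muscle. I'll round and polish a 0.8 mm wire, lay its end gently between the fat pad and aorta, and give 25 W for 3 seconds in coagulation mode. A 2 mm tip won't do, as it usually contacts the aorta, with fatal bleeding. With the narrow tip, my provisional forecast is about sixteen of twenty. I'll test that on a small first batch, watching closely for two hours and taking five-minute ECGs at one, two and four weeks, with deaths counted as failures.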